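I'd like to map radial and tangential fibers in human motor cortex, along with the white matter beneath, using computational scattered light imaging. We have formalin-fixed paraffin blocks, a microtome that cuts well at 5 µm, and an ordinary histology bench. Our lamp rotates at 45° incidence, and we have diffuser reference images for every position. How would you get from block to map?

Most people worry first about uneven illumination, but your diffuser images will let you correct that at each angle.

I would think harder about the fact that your tissue comes soaked in a supporting material, and you'll be measuring it without a label. Scattering arises from differences in refractive index between neighboring substances. Something added only to make cutting possible can therefore contribute to the image, and washing it out can change what is detectable.

In your blocks that material is paraffin, which probably heightens the contrast around fibers. Follow the histologist's habit of starting with xylene and the section becomes nearly transparent. The white matter still maps, which is reassuring, but the cortical orientations sink into noise, and you might conclude that there is little order to find. Routine staining appears to recover only some of them.

So scan with the paraffin still in place, when scattering is strong and both tissues yield orientations. Float your 5 µm sections onto glass, dry them below the wax's melting point, and clean the bare glass. Use no xylene, alcohol or solvent-based mountant. Set the exposure on the waxed section and keep it fixed through a full rotation in 10–15° steps. Divide each frame by its blurred, normalized diffuser image, then find peaks about 180° apart in each pixel's profile. Their mean angle, modulo 180°, is the orientation. The gray matter advantage rests on limited evidence, so confirm that the cortical pattern repeats in adjacent sections before you dewax any of them.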